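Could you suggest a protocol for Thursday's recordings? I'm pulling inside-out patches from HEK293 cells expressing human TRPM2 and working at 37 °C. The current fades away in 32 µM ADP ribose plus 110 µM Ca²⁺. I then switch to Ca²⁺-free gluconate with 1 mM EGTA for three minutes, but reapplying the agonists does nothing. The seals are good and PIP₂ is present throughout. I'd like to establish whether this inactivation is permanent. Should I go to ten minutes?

Waiting longer in EGTA is the standard move, but it leaves about 1 nM Ca²⁺, which inactivated human TRPM2 appears to bind tightly enough to stay shut. Go to low picomolar Ca²⁺ instead. Wash with 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA at pH 7.1, keeping your PIP₂. Omit Mg²⁺, which competes for CDTA, and ADP ribose, which stabilizes the trapped state. Probe with a few 1–2 s agonist pulses and expect partial recovery. The evidence is qualitative, so compare equally long EGTA and CDTA washes on one patch.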